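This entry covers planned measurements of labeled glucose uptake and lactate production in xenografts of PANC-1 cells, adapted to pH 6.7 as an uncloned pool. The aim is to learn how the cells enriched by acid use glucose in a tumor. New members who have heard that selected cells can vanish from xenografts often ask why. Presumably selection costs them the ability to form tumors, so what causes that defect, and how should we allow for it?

Measure the enriched population's share of the inoculum and of every tumor before interpreting any glucose data. Invasion-selected MDA-MB-231 cells keep their trait for months, yet nearly all their tumors arise from leftover cells genetically resembling the parent line. An inherent weakness in the enriched cells is a plausible reason, but cells that lose in a mixture might grow well alone. Nor is it a given that acid-adapted PANC-1 will behave this way.

1. Compare the adapted and parental cultures to find a heritable marker, since acid tolerance does not reveal ancestry. Use DNA content if ploidy differs. If nothing natural separates them, barcoding characterized clones is worth attempting.
2. Score an aliquot of the injection batch, so that you have the true starting proportions.
3. Divide each tumor, snap-freezing one piece for metabolites and keeping its neighbor for composition. Both results then describe similar tissue.
4. For DNA content, mince and dissociate the tissue in 0.1 M citric acid with 0.5% Tween-20 to release nuclei. Filter at 50 µm to remove clumps, then stain with six volumes of 5 µM DAPI in 0.4 M Na2HPO4.
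5. On the cytometer, divide each G1 peak position by that of diploid human lymphocytes to make runs comparable. Ignore shifts within the coefficient of variation, about 2–4%.
6. Exclude doublets and mouse stroma, which distort the proportions. Mouse nuclei fall below the lymphocyte peak, but tumor nuclei can as well, so identify a low peak before discarding it.
7. Sort distinct peaks from the culture, find a copy-number difference and seek it in the tumors, because matching DNA content can conceal different populations.
8. If the enriched cells are depleted, try purifying them, confirming acid tolerance and injecting them separately to ask whether they grow alone.

Label each glucose result with the populations recovered, and use only tumors dominated by the enriched cells to describe those cells' metabolism.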